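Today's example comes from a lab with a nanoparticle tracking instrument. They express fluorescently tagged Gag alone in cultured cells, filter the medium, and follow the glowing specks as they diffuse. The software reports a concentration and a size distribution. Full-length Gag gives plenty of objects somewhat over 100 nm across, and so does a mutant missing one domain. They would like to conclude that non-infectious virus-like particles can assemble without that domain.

Ask yourselves what the instrument has counted. It sees fluorescent objects and infers size from their motion. A vesicle loaded with clumped Gag can glow and diffuse much like an assembled particle. Spinning the sample through sucrose will not rescue the argument, since a mutant that makes no recognizable particles can still deliver a heavy gel band.

You need to see the structure, which takes electron microscopy. Transfect mutant, full-length Gag and empty vector on separate occasions, fix the cells at harvest, and cut thin sections. Search the cell surface, the cytoplasm and the space outside. The full-length control should show dense, rounded shells, which also checks that the tag permits assembly.

If the mutant makes similar buds and free shells, the conclusion stands. If it only lines the membrane with dense patches, concentrate the medium and image that too. Finding no shells there either means the domain is needed for recognizable particles under these conditions. We do not know how often release misleads in this way, so check each mutant.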